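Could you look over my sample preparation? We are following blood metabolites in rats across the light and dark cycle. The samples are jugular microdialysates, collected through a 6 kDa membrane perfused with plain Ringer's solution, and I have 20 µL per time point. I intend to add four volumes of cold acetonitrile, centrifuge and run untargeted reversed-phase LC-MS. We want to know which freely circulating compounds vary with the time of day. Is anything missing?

Your plan can stand. Whole serum or plasma can benefit from being brought to 1% formic acid before acetonitrile, probably because this releases metabolites that would otherwise precipitate with their carrier proteins. Your 6 kDa membrane excludes albumin and similar carriers, and your perfusate adds none, so that loss has no route here. Mix each 20 µL fraction with 80 µL of cold acetonitrile, chill, centrifuge and collect the supernatant as intended. Process perfusate blanks and a pooled control in the same way, and randomize the time points across the run.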